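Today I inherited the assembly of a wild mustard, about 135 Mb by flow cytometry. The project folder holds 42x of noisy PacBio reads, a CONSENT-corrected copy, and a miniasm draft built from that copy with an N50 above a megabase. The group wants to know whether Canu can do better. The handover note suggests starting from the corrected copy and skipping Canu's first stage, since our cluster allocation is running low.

The draft only tells me that these reads suit miniasm. Canu without its own correction could turn them into contigs of tens of kilobases, covering perhaps two-thirds of the genome. I would then blame the assembler for my choice of input. Stricter filters rejecting residual errors might explain this, but that is untested.

I will therefore spend the allocation on full Canu from raw reads. A cheap pilot cannot justify the shortcut, since a small genome can conceal the damage and simulated reads can reverse which assembler looks best.

I also need miniasm from raw reads followed by polishing, in case early correction has already cost our draft some contiguity.

For all three assemblies, I will set total length and length in contigs above 50 kb beside our 135 Mb estimate. I will check base accuracy too, plus NGA50 and misassemblies if a close enough reference exists. The warning rests on little real data, so our own numbers will decide, and I should be ready for miniasm to come out ahead.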